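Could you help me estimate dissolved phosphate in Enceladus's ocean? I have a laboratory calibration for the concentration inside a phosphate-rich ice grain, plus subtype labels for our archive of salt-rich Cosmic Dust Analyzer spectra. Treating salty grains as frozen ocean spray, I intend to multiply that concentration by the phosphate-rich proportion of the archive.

Recalculate the proportion before multiplying, or your concentration could be nearly three times too small. Spectra triggered by sodium's arrival lose the sodium peak, which apparently keeps phosphate grains out of the salt-rich archive. Other salts stay in because their clusters identify them.

Look up the trigger flags. If phosphate is strongly concentrated in impact-triggered records, multiply your calibration by (impact-triggered phosphate count)/(impact-triggered salt-rich count), carrying through a binomial interval. Keep your original figure as a low case. The evidence is sparse, so check whether deleting everything through Na⁺ makes your phosphate spectra fail classification.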